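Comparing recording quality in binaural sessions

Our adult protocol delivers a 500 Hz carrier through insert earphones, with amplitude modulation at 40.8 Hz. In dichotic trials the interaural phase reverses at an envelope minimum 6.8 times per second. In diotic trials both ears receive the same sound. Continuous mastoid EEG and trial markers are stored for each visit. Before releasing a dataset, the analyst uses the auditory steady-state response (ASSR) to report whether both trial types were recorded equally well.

A repeating response that is not sinusoidal carries energy at multiples of its repetition rate. Here the sixth multiple of 6.8 Hz occupies the ASSR bin. The recorded amplitude is sqrt(A² + H² + 2AH cos φ), where A is the ASSR, H is the harmonic and φ is the phase between them. A moderately higher dichotic value is thus compatible with good recording. It is also the direction to expect, despite the brief suppression that follows an isolated phase change.

1. Set the modulation to 81.6 Hz for new projects that use the ASSR as a quality check. This matters most, because the switching harmonics have largely faded by that frequency. The switching response may also grow, but do not count on a better signal-to-noise ratio.

2. Mix diotic trials among the dichotic ones, and give them phase jumps of equal size that are identical at the two ears. This equates any disturbance arising within one ear.

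3. Use five-second epochs, which hold 34 switches, and take magnitudes after averaging complex spectra. Whole cycles keep harmonics on exact bins, and complex averaging reduces activity that is not phase locked. Extending the epoch cannot remove the overlap.

4. Examine all harmonics in both trial types, especially 34.0 and 47.6 Hz under the 40.8 Hz protocol. Dichotic peaks on either side suggest switching energy in the ASSR bin too.

5. Set those peaks against the dichotic minus diotic ASSR difference. A peak that is tiny beside the full ASSR may still be large enough to explain that difference. Never subtract it as a correction, because the components add according to phase.

6. When the sizes are similar, report envelope encoding from diotic trials. Report quality from nonharmonic bins and the proportion of rejected epochs, which avoid the shared frequency.

Describe overlap as a plausible cause only, since periodic variation in the ASSR could give the same flanking peaks. Support comes mainly from older adults with this carrier and one mastoid channel. Recheck after changing rates, electrodes or population, and do not expect the increase with irregular switches.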